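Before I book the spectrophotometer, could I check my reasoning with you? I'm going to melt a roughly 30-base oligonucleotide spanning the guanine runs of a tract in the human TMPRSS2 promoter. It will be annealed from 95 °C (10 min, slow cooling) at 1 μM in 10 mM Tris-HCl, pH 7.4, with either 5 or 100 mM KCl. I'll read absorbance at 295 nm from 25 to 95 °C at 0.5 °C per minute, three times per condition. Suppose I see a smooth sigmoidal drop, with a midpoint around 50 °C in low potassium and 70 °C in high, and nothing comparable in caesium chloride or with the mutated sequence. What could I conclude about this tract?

Let's imagine we conclude that this tract folds into a quadruplex and later prove wrong. What could have slipped past us? A drop at 295 nm, stabilisation by potassium, and loss of the transition with caesium or mutation together identify a quadruplex well. But a quadruplex assembled from several strands would pass those same controls, and a promoter offers only one G-rich strand.

For that to mislead us, multi-strand complexes would have to supply most of the signal. We have only 1 μM of a 30-mer carrying its guanine runs on one strand, so folding on itself should be much faster than finding partners. Four-stranded assembly is extremely slow at this concentration, and dimers, though possible, are unlikely to dominate. Matching cooling curves and an unchanged midpoint at roughly tenfold higher concentration would check this cheaply.

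We might also blame Tris, whose pH falls by more than a unit on heating. That drift is the same in both salts and stays well above the pH at which guanine protonates, so it cannot explain a 20 °C potassium shift.

So we can conclude that this sequence forms a potassium-stabilised G-quadruplex in vitro, most likely intramolecular, and largely folded at 37 °C in near-physiological potassium. Your reasoning holds, and the run is worth booking. The melt won't establish topology, for which we'd start with circular dichroism, or show that the fold competes with the duplex in chromatin or regulates TMPRSS2.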